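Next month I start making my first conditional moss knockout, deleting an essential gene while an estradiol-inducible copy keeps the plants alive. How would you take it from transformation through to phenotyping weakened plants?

I'd do it in two steps, putting in the inducible copy first and deleting the native gene once you know induction works. Assuming Physcomitrium, target an XVE-driven coding sequence to a neutral locus such as PIG1 by PEG transformation of protoplasts, using about 15 to 30 µg of linearised DNA. Tag the protein if it tolerates it. Select, release and reselect to lose unstable transformants, then keep two or three lines with good induction and the least background, since leakiness can hide the phenotype.

Next, replace the native gene using roughly 1 kb homology arms and a second marker. CRISPR is better if there are several paralogues, provided the rescue copy is resistant to the guides. Keep estradiol in every medium from protoplast recovery onwards. I'd split the transformation between 1 nM and 1 µM, in case overexpression is harmful. Confirm both junctions and loss of the native sequence, check ploidy because protoplasts can fuse, and store backups of independent knockouts.

Before phenotyping, find each line's working range. The change from dying to normal may happen entirely below 1 nM and fit within one tenfold step, so start with solvent, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM. The range varies with gene and line, and some need 1 µM for full induction, so check that plate before deciding that expression has levelled off or rescue has failed. If it adds expression or rescue, titrate between 1 nM and 1 µM. Follow up with 1.5- to 2-fold steps wherever the phenotype changes, since RT-qPCR may not separate the lowest doses. Maintain stocks on the lowest dose that fully rescues, which shortens depletion later.

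For the experiment, start from washed, week-old protonemal fragments on cellophane. Use three or four partial doses, zero and full rescue, with matched solvent and the parental line alongside. Measure growth, cell shape and protein level together, concentrating on the earliest defects, since dying cells look much alike whatever the cause.

If no dose gives reliably weakened plants, withdraw estradiol and follow the decline daily. If they stay healthy after a couple of passages without it, check for leaky expression or a surviving native copy.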